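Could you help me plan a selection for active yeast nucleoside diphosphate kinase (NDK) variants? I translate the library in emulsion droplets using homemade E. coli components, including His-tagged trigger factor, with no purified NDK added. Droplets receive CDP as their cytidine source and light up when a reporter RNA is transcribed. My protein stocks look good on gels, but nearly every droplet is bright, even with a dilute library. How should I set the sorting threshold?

Hold off on the threshold, because E. coli NDK carried in your reagents could be lighting droplets regardless of genotype. An impurity too faint for a gel can suffice.

Start by dropping trigger factor. Repeated stringent purification may leave its NDK activity high, and this chaperone is optional for translation. If your yeast protein needs it, use only a batch that assays clean.

Take all other tagged proteins through two affinity columns, initially washing with high salt and nonionic detergent. Pellet the ribosomes twice from buffer with 0.33 M KCl and 1% Triton X-100, then filter-exchange into low salt.

Track each component before and after by fluorometric measurement of ATP made from 2.5 mM ADP and 1.25 mM CTP, with a no-CTP control for myokinase. That check matters because these methods come from only one laboratory. Test the final mixture against a blank and NDK standards too.

Expression will probably drop, so keep some original mixture for gels. Set your gate once wild-type mRNA clearly outshines no-mRNA droplets.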